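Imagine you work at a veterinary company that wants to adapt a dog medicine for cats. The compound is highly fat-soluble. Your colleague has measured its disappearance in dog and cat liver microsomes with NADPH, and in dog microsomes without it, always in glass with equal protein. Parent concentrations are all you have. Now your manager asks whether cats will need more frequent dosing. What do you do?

Run the cat microsomes with and without NADPH before predicting anything. Subtract parent remaining with cofactor from parent remaining without it, divide by starting parent, and multiply by 100. Check that this percentage clearly exceeds replicate scatter.

Why won't the dog control do? Fat-soluble drugs can vanish without metabolism, and two preparations can differ in that loss by tens of percentage points, glass and equal protein notwithstanding. Every bit of your supposed feline turnover could be background. So today your manager gets percent recovered, the words "cat metabolism undetermined," and no tentative dosing interval.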